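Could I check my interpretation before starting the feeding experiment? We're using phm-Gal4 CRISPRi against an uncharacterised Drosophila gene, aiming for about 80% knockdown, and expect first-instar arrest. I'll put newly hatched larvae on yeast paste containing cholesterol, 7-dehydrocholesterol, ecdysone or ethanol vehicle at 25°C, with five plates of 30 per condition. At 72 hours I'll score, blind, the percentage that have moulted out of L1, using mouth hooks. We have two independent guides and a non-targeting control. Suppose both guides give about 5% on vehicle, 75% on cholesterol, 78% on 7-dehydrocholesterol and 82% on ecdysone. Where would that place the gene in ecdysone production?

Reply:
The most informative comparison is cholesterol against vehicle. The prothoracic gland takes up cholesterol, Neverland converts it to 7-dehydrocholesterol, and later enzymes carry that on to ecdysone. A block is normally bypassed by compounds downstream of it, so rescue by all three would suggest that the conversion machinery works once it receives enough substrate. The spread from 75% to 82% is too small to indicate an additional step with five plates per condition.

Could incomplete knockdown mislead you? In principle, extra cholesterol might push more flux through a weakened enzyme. Would your score distinguish that from full rescue? It asks only for one moult in three days, which a trickle of hormone might achieve. Logic can't tell us how readily that happens, but the limited experimental evidence from such knockdowns is that extra sterol can get most larvae to L2 even when the whole pathway is weakened. They then tend to stall.

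So those numbers would not locate the gene. Extend the experiment to day 5 and compare the fraction reaching L3 on each sterol with that on ecdysone, following the cholesterol plates onward. Essentially normal development on cholesterol would support a supply defect. Small, stalled L2 larvae, with L3 reached on ecdysone, would point to a later block or a pathway-wide reduction.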